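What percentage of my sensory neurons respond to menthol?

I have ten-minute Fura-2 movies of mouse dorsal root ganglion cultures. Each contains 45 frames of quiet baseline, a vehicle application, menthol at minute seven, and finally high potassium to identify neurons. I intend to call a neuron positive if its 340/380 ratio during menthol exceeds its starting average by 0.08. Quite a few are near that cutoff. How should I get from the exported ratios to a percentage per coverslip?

Applying that cutoff straight away could miss weak responders or count silent neurons as positive. Fading can differ between 340 and 380 nm, which shifts the ratio without any calcium change. A shift of just 0.0002 per second adds up to your entire threshold by minute seven.

For each coverslip, average the background-subtracted ratio across cells and fit D(t) = a·exp(−bt) to the 45 opening frames, leaving the sign of b free. Resist pinning the curve to the last frames. Calcium is probably still high after potassium, and the fit would mistake that for drift.

Project D to the end and divide each neuron's trace by D(t)/D(0). Only afterward should you compute its starting average, dropping points more than two standard deviations out. Count the neurons that exceed this average by 0.08 during menthol, and express that as a percentage of potassium-responsive cells.

Clearly unresponsive neurons should look horizontal until potassium arrives. Repeat the count across the plausible range of b, and report how far the percentage moves.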